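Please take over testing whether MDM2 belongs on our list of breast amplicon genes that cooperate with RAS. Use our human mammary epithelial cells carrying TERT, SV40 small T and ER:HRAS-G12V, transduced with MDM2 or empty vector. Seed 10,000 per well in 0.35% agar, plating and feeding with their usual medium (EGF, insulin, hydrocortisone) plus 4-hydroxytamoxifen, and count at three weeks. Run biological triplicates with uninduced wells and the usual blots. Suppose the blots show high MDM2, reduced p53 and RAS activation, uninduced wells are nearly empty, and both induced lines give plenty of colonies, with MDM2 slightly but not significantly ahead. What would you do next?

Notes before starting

The result I have to explain is the empty vector. If RAS induction alone gives plenty of colonies, these cells already have whatever partner RAS needs in this agar, and I need to know what supplies it before judging MDM2.

Could it be the hydroxytamoxifen? It also acts on endogenous estrogen receptor, but cultured mammary cells of this kind express little, so I doubt it. A weak construct seems unlikely too, since MDM2 is high and p53 falls. Clumping at 10,000 cells per well should have given false colonies in the uninduced wells, and those are nearly empty.

Small T is a more serious candidate. By inhibiting PP2A it supports AKT signalling and stabilizes MYC, so it probably contributes. But it is also part of what makes the line transformable, and removing it means rebuilding the model, possibly into one where nothing scores.

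That leaves the medium, which I would be replenishing for three weeks. EGF and insulin keep the cells growing, but they also drive PI3K and AKT, which protect detached cells and help endogenous MDM2 suppress p53. Hydrocortisone can soften RAS-induced arrest as well. I could therefore be feeding both lines the very advantage that amplification would give a tumour. The uninduced wells only show that the supplements are insufficient without RAS, and lower p53 on a blot doesn't show that p53 was limiting growth. More replicates would just measure the same compressed difference more precisely.

I'll leave MDM2 marked unresolved and repeat the agar with both lines in full, reduced and no added EGF, insulin and hydrocortisone, at plating and at every feed, keeping the uninduced wells. I'll include dominant-negative p53 as a positive control, so I can recognize a condition where RAS alone grows poorly but cooperation still shows. Masking by the medium is a plausible risk, perhaps even odds, but I'm confident this first result can't justify dropping the gene. It comes off only if it fails where that control succeeds.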